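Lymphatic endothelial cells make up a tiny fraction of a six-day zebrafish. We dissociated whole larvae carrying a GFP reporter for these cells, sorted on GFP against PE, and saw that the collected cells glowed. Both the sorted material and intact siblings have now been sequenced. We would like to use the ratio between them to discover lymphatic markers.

Taking the highest ratios could nominate pancreatic enzymes, because fluorescent digestive cells can pass both checks.

A cell type supplying share s of sorted RNA and r of reference RNA expresses an exclusive gene at level x. Adding background b gives enrichment (s·x + b)/(r·x + b). Huge x yields s/r, whereas small x yields nearly one. Stray cells' abundant transcripts can therefore beat lymphatic and stress genes.

So annotate the leaders by tissue, set aside foreign-organ blocks, search down to known lymphatic-restricted markers, and confirm candidates by whole-mount in situ hybridization.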